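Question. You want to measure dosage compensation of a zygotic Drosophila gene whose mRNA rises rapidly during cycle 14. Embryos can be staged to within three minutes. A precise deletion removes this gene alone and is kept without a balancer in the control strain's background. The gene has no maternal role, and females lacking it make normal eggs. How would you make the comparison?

Model answer. Age differences are the obvious worry with a rising transcript, but such fine staging lets us match the groups.

A subtler issue is that removing one function can disturb another and confuse the attribution. Mothers with a multigene deficiency can raise zygotic expression and make compensation look complete, probably because additional missing genes alter their eggs. This requires the mother to carry something that affects the egg. Here no neighbours are lost, no balancer or background difference accompanies the deletion, and the gene itself is irrelevant to egg production.

The ordinary cross will serve. Mate heterozygous females to control males, identify one-copy offspring, and compare their mean transcript count with that of stage-matched control embryos. From this ratio, R, report compensation as 2R − 1.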